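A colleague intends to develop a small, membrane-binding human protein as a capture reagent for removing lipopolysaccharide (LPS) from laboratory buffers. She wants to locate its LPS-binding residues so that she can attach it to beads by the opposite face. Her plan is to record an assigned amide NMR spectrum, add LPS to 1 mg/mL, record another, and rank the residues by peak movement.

Most people would reach for rough LPS as the simpler ligand and add plenty at once. Both choices deserve another look. With soluble E. coli LPS transport proteins, rough LPS can show no binding despite detergent, while purified smooth LPS gives small, mappable shifts at 0.8 mg/mL. That makes smooth LPS reasonable to try here, although success in an unrelated protein is not established.

Her larger risk is the single dose. Membrane-binding α-synuclein loses signals across a domain with commercial smooth LPS at around half her intended concentration, probably through micelle binding. She should check whether her protein does likewise.

She should begin near 0.1 mg/mL, run matched buffer additions, and divide each peak's intensity by its LPS-free value before adding more. Stable ratios justify stepping towards 0.8 mg/mL and mapping clustered shifts above two standard deviations. Broad losses identify only a domain, and a smaller dose may simply show nothing. Unchanged spectra call for another assay.

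I would approve the revised titration, with an attachment face chosen from these data only if shifts cluster.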